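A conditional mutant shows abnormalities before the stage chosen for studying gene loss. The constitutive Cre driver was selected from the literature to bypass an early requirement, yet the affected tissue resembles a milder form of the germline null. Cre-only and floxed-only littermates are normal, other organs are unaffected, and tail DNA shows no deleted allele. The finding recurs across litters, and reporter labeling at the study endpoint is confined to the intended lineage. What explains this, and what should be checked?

The likeliest explanation is that Cre acts earlier than advertised, in the precursors of the intended tissue, so the early requirement was never fully bypassed. Partial or mosaic deletion at that stage would give a milder version of the null. Published onset often reflects only the ages examined, and an endpoint reporter shows which cells descend from a recombination event, but not when it happened. For example, the AMH-Cre line usually cited as acting at E14 to E15 can label Sertoli cells by E12.5. That timing may not hold in every colony, so check it in your own cross if you use that line.

A second possibility is that Cre starts on schedule, but the gene's early requirement lasts longer than assumed. Less likely is deletion in a neighboring population that the reporter misses, since loci differ in their sensitivity to Cre. The normal controls argue against Cre toxicity or a hypomorphic floxed allele alone, and the tail result makes germline deletion unlikely.

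I would check in this order:

1. Cross the driver to a sensitive reporter such as Ai14 and collect at the stage when the null first fails, one to two days before it, and at the published onset. About three animals per stage, from at least two litters, is a reasonable start. Labeled precursors before the published onset indicate early activity. If your earliest stage is already labeled, go earlier to find the onset. Add Cre in situ hybridization, since fluorescence lags recombination.

2. Test the gene itself at those stages, using deletion-specific PCR on dissected or sorted cells, plus antibody staining or a probe within the floxed exon. Include neighboring tissue. This is the decisive test, because the reporter is only a proxy. Existing RNA and protein outlast excision, so labeled cells may still stain for a while after deletion.

3. Find the first abnormality in the same series. Loss of the product before the published onset supports early Cre activity, while loss on schedule followed by defects supports a longer requirement.

In either case, the cleanest fix is a CreER driver induced after the early window, with tamoxifen-treated Cre-only controls and uninduced mutants to check for leak. A validated later driver or local viral Cre is the fallback. Until then, treat the endpoint phenotype as potentially secondary to the developmental defect.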